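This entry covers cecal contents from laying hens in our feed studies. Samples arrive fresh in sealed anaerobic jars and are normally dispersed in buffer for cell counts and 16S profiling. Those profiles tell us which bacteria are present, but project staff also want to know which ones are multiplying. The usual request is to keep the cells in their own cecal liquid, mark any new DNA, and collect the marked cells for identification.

Establish the incubation medium before committing samples. Diluted gut supernatant can leave bacteria with essentially no EdU label, probably because it cannot sustain replication. Half broth solves this for healthy mouse feces, but that ratio needs checking for hens. Work anaerobically until fixation.

1. Disperse contents 1:10 in PBS with 1 mg/mL L-cysteine, which keeps conditions reducing.
2. Spin at 700 × g for one minute to remove debris, then at 6,000 × g for three minutes to collect cells. Save the supernatant for the media.
3. Blend supernatant with autoclaved, reduced BHI containing hemin to give 0, 25, 50, 75 and 100% broth. This step matters most, because no amount of sorting compensates for absent label.
4. Wash and resuspend cells in reduced PBS, then dilute 1:10 into each blend so that inocula match.
5. Incubate with 20 µM EdU for three hours at 37°C, alongside no-EdU tubes. Shorter times weaken the signal, and extra EdU is unlikely to add much.
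6. Fix in 40% ethanol, click every tube with 5 µM far-red azide, wash, and add SYBR Green to distinguish cells from debris.
7. Divide positives by DNA-stained cells and subtract the no-EdU fraction to remove background. Choose the lowest broth content that performs about as well as pure broth, retaining as much native liquid as possible. Signal confined to pure broth implicates the medium, since the chemistry evidently works.
8. Book sorting time as target cells ÷ (labeled fraction × event rate × recovery), using your measured fraction.
9. Sequence the starting material, incubated community, positives and sheath fluid. Assess enrichment against the incubated community, because processing shifts composition.
10. Report replication potential in the chosen blend, since broth changes the conditions and favors fast growers. Verify that a taxon can label before interpreting its absence.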